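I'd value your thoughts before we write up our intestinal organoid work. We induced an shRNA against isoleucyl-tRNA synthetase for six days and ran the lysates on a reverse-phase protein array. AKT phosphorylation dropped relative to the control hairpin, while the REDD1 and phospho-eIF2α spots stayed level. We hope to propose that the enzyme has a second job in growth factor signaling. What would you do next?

Measure protein synthesis on day six. Arrays report abundance, and after prolonged depletion those two spots can look normal with most translation gone.

Pulse the organoids with [³⁵S]methionine/cysteine for two hours in complete medium. Take acid-precipitable counts per cell, subtract a cycloheximide-blocked background, and divide by the similarly corrected control.

If synthesis has fallen, bracket that loss with cycloheximide for six days, refreshing drug and medium daily, then confirm with lactimidomycin. A similar drop in phospho-AKT over total AKT means slowed translation could explain your finding. Its absence argues against that, without proving a second job.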